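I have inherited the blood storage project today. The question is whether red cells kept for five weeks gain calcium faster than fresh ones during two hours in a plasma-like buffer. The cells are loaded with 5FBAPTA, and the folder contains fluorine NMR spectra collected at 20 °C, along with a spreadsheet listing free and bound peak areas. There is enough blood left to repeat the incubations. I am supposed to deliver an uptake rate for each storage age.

My spreadsheet needs a third column. Roughly a third of the chelated calcium may sit in a protein-associated complex too broad to see at 20 °C, making these rates low. I will repeat the incubations, wash in calcium-free saline, freeze and thaw, and acquire relaxed spectra at 37 °C. With free area F, bound area B and the broad 7.3 ppm area P, chelated calcium is total chelator times (B + P)/(F + B + P). Its change per hour gives uptake. That one-third estimate is thinly supported, so I will measure P at both ages.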